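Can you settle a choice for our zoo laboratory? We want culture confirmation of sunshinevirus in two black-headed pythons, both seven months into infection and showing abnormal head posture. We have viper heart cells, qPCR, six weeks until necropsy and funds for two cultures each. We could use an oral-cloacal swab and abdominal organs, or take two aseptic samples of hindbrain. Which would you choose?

The appeal of your second option is that it follows the symptoms to their source. But symptoms locate injury, and an agent that has been in a host for months may no longer be recoverable from the places it injured. Nervous tissue repairs poorly, and immune attack might add to the damage without much live agent being present.

Carpet pythons show this separation. With persistent sunshinevirus, their most dependable lesions are in the brain, yet the virus grows from swabs, liver and kidney instead. The reason hasn't been tested, and your species could differ. Still, if it follows the pattern, your beautifully clean hindbrain cultures would be falsely reassuring. Only culturing brain alongside the other specimens would settle that, so freeze a piece in case funds appear.

I would take the first option, and make the swab a selected one. Collect into buffered saline every week, freeze a portion, and let qPCR identify each animal's highest load, counting any archived samples. A single swab on the last day may do less well. To control the mouth and gut flora, vortex and clarify the fluid, pass it through a 0.45 µm filter, and include antibacterial and antifungal agents in the medium. For the abdominal sample, pool liver and kidney, homogenise them, and inoculate the clarified fluid.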